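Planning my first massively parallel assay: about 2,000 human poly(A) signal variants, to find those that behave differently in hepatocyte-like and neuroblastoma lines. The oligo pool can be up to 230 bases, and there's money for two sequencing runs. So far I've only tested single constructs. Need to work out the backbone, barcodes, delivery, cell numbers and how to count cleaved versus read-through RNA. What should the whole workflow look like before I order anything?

I'd use a piggyBac-integrated library with synthesised barcodes, which save a barcode-mapping run. Transient poly(A) reporters can rank sites correctly yet mask the differences between lines that you're after.

1. Design each oligo with two 18-base handles, a 12-base barcode and 182 test bases, including about 50 beyond the cleavage site. Put the barcode upstream so cleaved RNA retains it.
2. Order five barcodes per variant, excluding poly(A) signals, A-runs and cloning sites. Include reference alleles, strong and weak sites, and hexamer-dead controls.
3. Clone into the 3′ UTR of doxycycline-inducible GFP in a piggyBac vector with rtTA and a selection marker, with a strong backup site shortly downstream to capture read-through. Use minimal PCR cycles to limit barcode swapping, and collect a million transformants.
4. Lipofect or electroporate four replicates per line with transposase, aiming for five million integrations each to average over insertion sites. Select for about two weeks to clear free plasmid, keeping at least five million cells per passage. Harvest about 48 hours after induction.
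5. Treat RNA with DNase, reverse transcribe with anchored oligo(dT) carrying a UMI and adapter, then amplify from upstream of the barcode.
6. Sequence paired-end, reading the barcode and poly(A) junction, and discard internal priming at A-rich stretches.
7. Count test-site UMIs over test plus backup UMIs, then test for variant-by-line interactions relative to reference alleles.

Spend run one on plasmid quality control and a pilot in both lines, and run two on the full experiment, at about 20 million reads per sample.

Before ordering, take three known constructs through the RNA protocol, including defined mixtures, because PCR favours the shorter cleaved product. How much integration helps in your lines is uncertain, so try these both transiently and integrated, measuring integration efficiency too.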